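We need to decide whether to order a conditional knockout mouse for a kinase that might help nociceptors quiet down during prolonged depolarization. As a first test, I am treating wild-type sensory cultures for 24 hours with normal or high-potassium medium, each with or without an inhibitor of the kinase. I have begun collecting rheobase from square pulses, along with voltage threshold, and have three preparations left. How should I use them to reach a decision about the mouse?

First make sure you can see the adaptation you hope to block. Both of your measures can stay flat while excitability falls, probably because a sudden pulse fires the cell before sodium channels inactivate. You could reject the right kinase.

In all four groups, record during the first hour after washout, from −60 mV, and give each neuron three tests:

1. Run 1 s ramps with peaks increasing by 10 pA, until it fires dependably or reaches 1 nA. Check early that most controls respond.
2. Locate step rheobase with 1 s pulses, 10 pA apart.
3. Count spikes at each whole multiple of that rheobase up to fourfold.

Retain neurons that spike only to steps, censoring their ramp rheobase at 1 nA. Excluding them would shrink the effect. Compare response fractions by Fisher's exact test, and examine ramp rheobase both with and without those cells.

The mouse is worth pursuing if potassium raises ramp rheobase or ramp failures and the inhibitor reduces that shift, judged against inhibitor alone. If potassium changes neither, the kinase remains untested.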